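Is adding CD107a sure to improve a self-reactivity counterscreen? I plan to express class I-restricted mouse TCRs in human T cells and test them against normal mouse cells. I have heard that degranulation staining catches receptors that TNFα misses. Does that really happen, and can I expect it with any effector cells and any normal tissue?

Yes, it really happens. In an expanded, CD8-enriched human line transfected with TCR mRNA, some self-reactive mouse TCRs are clearly CD107a-positive on cultured syngeneic splenocytes while TNFα is barely above background. TNFα detects the same receptors on IFN-γ-pretreated tumor cells, which makes it look more dependable than it is.

The advantage has not been established for other effectors or tissues, so read both markers. Coexpress mouse CD8α/β and put anti-human CD107a-APC into the coculture at 1:40. Add GolgiPlug and GolgiStop at 1:1000 each after one hour, and stain at five. Include medium-only and irrelevant-TCR wells.

To find out about your system, pulse your normal targets with threefold dilutions of a peptide they do not already present, continuing until responses vanish. Use the matching TCR, with unpulsed targets and an irrelevant TCR as controls. If CD107a responds at lower doses, give it priority and revisit any TNFα-only clearances. Otherwise, accept a clear response from either. Order the antibody and include it from your first plate.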